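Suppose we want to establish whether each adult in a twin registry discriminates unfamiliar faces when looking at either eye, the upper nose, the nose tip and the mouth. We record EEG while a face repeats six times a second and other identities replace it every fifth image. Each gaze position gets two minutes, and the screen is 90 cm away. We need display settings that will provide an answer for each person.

The 1.2 Hz response and its harmonics arise because the brain responds differently when identity changes. They sit on background EEG, so detection requires z = (summed harmonic amplitude − noise mean)/noise SD > 1.64.

Shrinking faces brings features nearer the fovea, but reduces the numerator, possibly because fine detail is harder to extract at a glance. The background noise remains. At 3°, the chance p of passing one test is roughly 0.6.

Five independent tests would all succeed with probability p^5, about 0.08. Tests within a person are correlated, so this is conservative, and about one in seven is realistic. Outcomes still vary across positions, so shrinking offers no evident freedom from fixation.

Near 6.7°, p reaches a plateau approaching 0.9, making p^5 about one half. The required height is therefore 2 × 90 × tan(6.7°/2), or about 10.5 cm.

At that size, a lone fixation point can reasonably go just below the nasion. This choice has only tentative support, so check it through repeated recordings at several positions.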